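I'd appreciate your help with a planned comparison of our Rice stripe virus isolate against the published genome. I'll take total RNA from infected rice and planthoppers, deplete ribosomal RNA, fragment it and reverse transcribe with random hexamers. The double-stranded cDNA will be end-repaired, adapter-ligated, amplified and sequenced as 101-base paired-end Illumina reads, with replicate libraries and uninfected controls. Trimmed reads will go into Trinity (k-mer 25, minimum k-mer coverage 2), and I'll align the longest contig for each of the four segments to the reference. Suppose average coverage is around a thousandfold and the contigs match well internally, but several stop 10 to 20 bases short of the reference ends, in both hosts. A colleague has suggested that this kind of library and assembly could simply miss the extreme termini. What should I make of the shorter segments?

Your colleague's explanation fits the method. Random hexamers rarely prime at the very end of an RNA, and second-strand synthesis and end repair lose further terminal bases. Coverage can therefore fall to almost nothing at the tips despite a thousandfold average, and Trinity drops k-mers seen only once. The complementary ends of these segments also pair into panhandles, which can hinder copying. Losing 10 to 20 bases is quite typical, and both hosts and all replicates share this bias.

Mapping raw reads to the reference may recover some bases, but establishing the ends requires 5′ and 3′ RACE. Report the termini as undetermined, since these contigs are not evidence of truncated segments.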